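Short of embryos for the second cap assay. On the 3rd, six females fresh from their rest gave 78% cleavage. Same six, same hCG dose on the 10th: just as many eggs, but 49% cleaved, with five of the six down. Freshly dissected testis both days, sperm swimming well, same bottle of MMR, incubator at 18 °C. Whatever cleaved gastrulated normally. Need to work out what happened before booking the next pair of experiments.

The likeliest cause is the one-week gap between ovulations. One ovulation doesn't empty the ovary, so females lay about as many eggs again that soon, but cleavage can fall to roughly two-thirds of the first rate, much as yours did. Your sperm, MMR and temperature checks leave little else, though the drop isn't firmly established and two sessions can't prove it.

The main alternative is the second male, since good motility doesn't guarantee enough sperm or good fertilisation. Less likely is that the eggs waited longer before fertilisation on the 10th, so check your timings.

For the best cleavage, book each of the next two experiments with its own females, rested for about three months. Use several each time, as individual clutches can fail. You could also get both assays from one ovulation by staggering fertilisations and holding some embryos at 14 °C, although they won't be independent biological replicates. These six now need their full rest.

If a repeat ovulation is already scheduled in your lab, fertilise those eggs alongside rested females' with the same sperm suspension. Only the repeats doing badly points to the interval, while both doing badly points to the male or handling.

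Reusing females after a week is also workable if your licence allows it, though it adds short-term stress for them. Plan on about 50% cleavage and fertilise twice as many eggs as you need embryos, or about 1.5 times as many as in the first session. If you already use every egg, add females. Keep clutches separate, score cleavage early and fertilise more if needed. The embryos that cleaved on the 10th gastrulated normally, so caps from them should be usable with sibling controls.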